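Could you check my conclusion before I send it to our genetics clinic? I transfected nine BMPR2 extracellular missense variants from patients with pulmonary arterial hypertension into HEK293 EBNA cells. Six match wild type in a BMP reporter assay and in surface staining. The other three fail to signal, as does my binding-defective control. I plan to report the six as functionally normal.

That report could clear a harmful variant. Production cells can give a defective receptor normal signalling and surface expression, possibly by folding it unusually well. Your binding control would fail anywhere, so it cannot expose this.

Retest all six in endothelial cells and an unrelated non-production line, alongside wild type, empty vector, and benign and pathogenic controls, ideally including a mild folding mutant. Report normal only for variants that pass in both, and damaging for those that fail in both. Evidence for masking is thin, so compare hosts using matched assays.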